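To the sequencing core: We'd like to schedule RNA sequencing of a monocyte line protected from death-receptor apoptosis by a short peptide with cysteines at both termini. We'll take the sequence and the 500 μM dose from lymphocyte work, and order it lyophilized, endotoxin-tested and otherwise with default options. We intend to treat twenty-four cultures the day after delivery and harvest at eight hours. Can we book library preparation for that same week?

Your schedule assumes that a reagent made to a vendor's defaults will behave like the one in the literature. Published names often omit chemical details, and defaults needn't restore them. With no pilot, any mismatch first shows up in the most expensive measurement.

For peptides, the default is free ends, although a sequence in print often denotes an N-acetylated, C-amidated molecule. In lymphocytes, a capped peptide with terminal cysteines can be protective while its uncapped counterpart is severely damaging. The evidence is sparse and doesn't extend to monocytes, so this is a suspicion to test. If it holds, we would be sequencing injured cells, and their stress response could be written up as a survival program.

Please hold the booking until you have done a pilot. Compare the order with the original methods, request both caps on the peptide and its controls, and look for Ac- and -NH2 on the certificate. Then expose your monocytes to peptide alone, at about 10 to 600 μM for eight hours, in the medium and at the density planned. Among doses that keep viability near 90% or higher, look for rescue by both ATP and membrane integrity, since the lymphocyte dose may not transfer. We can fix a date once the capped peptide passes.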